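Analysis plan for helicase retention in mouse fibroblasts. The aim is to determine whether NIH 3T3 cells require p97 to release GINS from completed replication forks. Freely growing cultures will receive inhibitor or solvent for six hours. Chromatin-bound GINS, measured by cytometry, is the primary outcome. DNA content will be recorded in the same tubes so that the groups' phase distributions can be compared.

Six hours without p97 activity may arrest every phase, leaving distributions unchanged. That expectation comes from human lines, so we will test it here.

Companion cultures will receive EdU (10 µM, 25 minutes), followed by washout and treatment. Sampling will occur at baseline, three hours, six hours and control S-phase completion. Progress is defined as the increase in (mean DNA − G1 peak)/(G2 peak − G1 peak) among undivided labelled cells. If solvent controls advance and inhibited cells lag, we will report that retained GINS may include stalled helicases.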